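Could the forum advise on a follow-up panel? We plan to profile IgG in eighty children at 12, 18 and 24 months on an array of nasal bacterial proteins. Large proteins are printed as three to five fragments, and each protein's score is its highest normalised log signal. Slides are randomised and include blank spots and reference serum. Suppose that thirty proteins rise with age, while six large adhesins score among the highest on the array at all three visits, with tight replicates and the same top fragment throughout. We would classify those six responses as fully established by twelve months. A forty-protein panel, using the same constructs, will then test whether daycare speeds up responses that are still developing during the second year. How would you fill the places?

The thirty rising proteins are natural choices, so the decision turns on whether the six adhesins have really stopped developing.

Slide effects are an unlikely explanation for their stability, given randomisation, reference serum and rises elsewhere on the same arrays. Tight replicates argue against noise. Saturation remains possible for such bright spots, and would itself produce tight replicates.

The scoring rule matters even without saturation. Each adhesin is represented by three to five separate antigens, and taking the maximum discards all but one. Because the same fragment wins at every visit, the flat score describes only that fragment. IgG to the others could rise tenfold beneath it without changing the result. Spreading recognition from a dominant region to the rest of a protein is a plausible effect of repeated colonisation, and therefore of daycare. Excluding these proteins could remove some of the most relevant responses, while retaining them with the same score would hide those responses again.

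The fragments are also pieces of functional binding proteins. Some nasal bacteria are known to make surface proteins that capture immunoglobulin regardless of its specificity, which could give a bright, constant spot. Blanks and reference serum would not expose this. Nothing stated shows that these six do so, but it is another reason the top fragment cannot speak for the whole protein. It needs no separate experiment for panel selection, since a flat fragment would not earn a place either way.

It is certain that the present score cannot establish a complete response by twelve months. Whether the weaker fragments actually rise is unknown, but the first array will already contain the answer.

The panel should therefore be fixed only after plotting each adhesin fragment against age within children. Thirty places go to the rising proteins, and up to six go to adhesins with any rising fragment, with those fragments scored separately in the daycare comparison. The remaining places go to other large proteins showing hidden rises in the same reanalysis, or otherwise to stable proteins as comparators.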